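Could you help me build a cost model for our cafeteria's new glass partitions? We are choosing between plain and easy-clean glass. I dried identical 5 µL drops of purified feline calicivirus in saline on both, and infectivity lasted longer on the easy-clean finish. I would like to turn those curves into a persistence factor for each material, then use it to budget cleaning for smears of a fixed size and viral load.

Get those factors at matched density before budgeting anything. Your model assumes equal virus per area, but your drops probably beaded on the easy-clean finish. Denser deposits remain infectious longer, so you could be charging that finish for geometry. Photograph the footprints and calculate dose / wetted area. Rerun with equal doses and volumes over equal marked areas, checking that the liquid stays put, and add a tenfold lower density. Base your factors on times to a common detection limit. Treat them as provisional until checked with food residue, which may behave differently from saline.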